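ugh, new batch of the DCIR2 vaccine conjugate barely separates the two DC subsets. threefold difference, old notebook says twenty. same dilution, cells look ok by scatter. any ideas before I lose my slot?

My best bet is that the new batch has less active antibody per microlitre, through losses during cleanup or damage from coupling, so the same dilution no longer saturates. Look at which population moved, ideally against the old plots. The CD8-negative, CD11b-positive DCs should be bright and the CD8-positive DCs close to background.

- If the positives got dimmer, suspect low concentration first, then overcoupling. More conjugate should rescue a dilute batch. A low plateau suggests damaged antibody, less dye per antibody or payload hindering your secondary.
- If the negatives got brighter, suspect aggregates, sticky payload or too much reagent. Spin the stock at about 15,000 g for 10 minutes in the cold, use the supernatant and titrate down. If they stay bright, compare loading between batches, since CpG and some minimal epitopes can bind DCs themselves. An isotype with the same payload would then stain both subsets.
- If the old batch or parent antibody also looks poor, suspect the secondary, cytometer settings or cell preparation. Normal scatter doesn't exclude dead cells, and activation or culture can lower DCIR2.

For today's slot, spin the conjugate and stain at roughly 0.1, 0.3, 1, 3 and 10 µg/ml. If you don't trust the concentration, use a quarter, one, four and ten times your usual amount. Fc block, stain for 20 to 30 minutes on ice, wash twice and include a viability dye. Add one tube without conjugate and one with the old batch or ordinary 33D1. If you detect with anti-rat IgG, it can also see rat Fc block and subset antibodies, so block with mouse serum and add those markers afterwards.

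If you only have time for three tubes, run your usual amount, four times that and the known good antibody. Gate the subsets independently of DCIR2 and compare their median fluorescence.

If titration restores separation, carry on at that concentration. If only the reference works, hold this batch back from mice, measure its protein concentration and check it by SEC and SDS-PAGE. Aggregates can be removed, but an overcoupled batch needs remaking with less linker.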